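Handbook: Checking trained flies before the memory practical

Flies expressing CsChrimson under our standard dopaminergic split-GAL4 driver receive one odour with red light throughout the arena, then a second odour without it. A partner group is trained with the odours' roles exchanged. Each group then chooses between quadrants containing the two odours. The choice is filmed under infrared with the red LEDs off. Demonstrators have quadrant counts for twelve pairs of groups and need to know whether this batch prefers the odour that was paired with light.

When flies choose between lit and dark quadrants, zero is an unsafe reference, because empty split-GAL4 flies carrying the effector can themselves favour red light. Here every quadrant is dark during the choice, so attraction to light cannot pull flies into any of them. Use the usual test against zero.

1. Score each group as (flies in the paired odour − flies in the other odour) / total flies. Dividing by the total makes groups of different sizes comparable.
2. Average each group's score with its partner's. The odours have opposite roles in the two, so an innate preference for either cancels.
3. Treat the twelve averages as your replicates, because flies sharing an arena are not independent.
4. Calculate t = mean / (s/√12), where s is the standard deviation of those averages, and use 11 degrees of freedom. Zero is the expected mean if pairing has no effect.
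5. Pass the batch if the mean is reliably positive. This shows that the flies prefer the paired odour, which is all the practical requires.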